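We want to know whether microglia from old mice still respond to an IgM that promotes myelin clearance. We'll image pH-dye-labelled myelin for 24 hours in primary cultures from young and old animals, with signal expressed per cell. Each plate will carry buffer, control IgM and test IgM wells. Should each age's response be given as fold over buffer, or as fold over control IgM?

Old microglia may plate less well, but expressing signal per cell takes care of unequal numbers. What matters more is that one of your candidate baselines is itself a treatment, applied to two different populations. A ratio rises just as readily when its denominator falls as when its numerator climbs, and the denominator need not fall equally in both.

Control IgM can suppress myelin uptake over 24 hours, and by different amounts in different cells. Whether age affects this is unknown. If old microglia were suppressed more, they could appear to respond as well as young ones even after losing the response entirely.

Use fold over buffer, because an isotype control can't be assumed to leave basal uptake alone. Make sure that the buffer matches both antibody preparations, with preservatives removed, and that the two IgMs are at the same dose. For each age, calculate the ratios within each of at least three independent experiments and build confidence intervals from their logarithms. Say that old cells respond only if their test/buffer interval is wholly above 1. Then use test/control to ask whether that response is specific, and report control/buffer alongside for both ages.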